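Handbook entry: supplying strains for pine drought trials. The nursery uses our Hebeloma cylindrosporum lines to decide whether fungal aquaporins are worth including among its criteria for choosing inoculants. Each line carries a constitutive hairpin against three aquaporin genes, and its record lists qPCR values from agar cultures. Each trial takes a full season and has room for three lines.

1. Colonize pines with all candidates, wild type and an empty-vector control, in at least triplicate, under the trial's watering regime. Genes silenced on agar may rebound or exceed wild type in roots.
2. Harvest young and established mycorrhizas, because some genes switch on late.
3. Calculate 2^(−ΔΔCq) for each aquaporin against fungal references and matched wild type. Averages conceal escapes.
4. Supply lines with all three genes reduced in roots. Otherwise, unchanged drought tolerance cannot justify dismissing the family.

Evidence from mutualists is lacking, so record root and agar values together.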